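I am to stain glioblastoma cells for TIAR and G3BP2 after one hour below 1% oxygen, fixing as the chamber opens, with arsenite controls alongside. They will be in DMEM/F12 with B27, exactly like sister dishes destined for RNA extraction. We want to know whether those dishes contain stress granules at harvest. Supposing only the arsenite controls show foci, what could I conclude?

Failed staining would be the obvious worry, but positive arsenite controls would dispose of that.

I would also be reading a negative from cells in a supportive medium, whose ingredients can damp a stress response. DMEM/F12 contains pyruvate, which can stop hypoxic granules from forming. Cells that look unresponsive in it may respond well if moved to pyruvate-free medium an hour beforehand.

For that to mislead me, though, my claim would have to reach beyond the medium I tested. It doesn't. The RNA dishes get the same medium and exposure, so anything suppressed on my coverslips is suppressed there too. Growth medium is the correct condition.

I'll run it as planned and, given that result, report no detectable granules at harvest in DMEM/F12 containing about 0.5 mM pyruvate.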